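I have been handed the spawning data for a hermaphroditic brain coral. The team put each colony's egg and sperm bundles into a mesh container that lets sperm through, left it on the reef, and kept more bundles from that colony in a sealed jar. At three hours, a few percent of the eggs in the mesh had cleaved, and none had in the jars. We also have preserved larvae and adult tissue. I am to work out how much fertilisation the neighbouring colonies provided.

Ordinarily I would subtract the jars and credit the rest to neighbours, but that could be wrong by the whole amount. These eggs sat in their parent's sperm, and outside sperm may never have arrived. The barrier to selfing can apparently weaken as gametes age, so a jar that is blank at three hours might hold embryos at six. Evidence for that delay is thin, so next season I will score at both times.

Only the offspring can tell me the sperm source. I will genotype larvae and adults at several hundred filtered SNPs and assign paternity with each mother among the candidate fathers, allowing for errors and unsampled colonies. Selfed larvae should carry only maternal alleles and keep about half her heterozygous loci, while outcrossed larvae will carry alleles she lacks.

Then I will multiply total fertilisation by the outcrossed fraction. If none of n larvae is outcrossed, that fraction's 95% upper limit is roughly 3/n, which is optimistic with few mothers. Should the DNA fail, I can report only an upper bound that could all be selfing.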